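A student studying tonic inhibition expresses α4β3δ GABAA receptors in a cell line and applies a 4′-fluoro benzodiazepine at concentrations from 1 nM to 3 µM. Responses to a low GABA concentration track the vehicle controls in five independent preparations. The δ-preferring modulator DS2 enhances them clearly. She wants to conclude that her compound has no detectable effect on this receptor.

**1. What would be wrong with quickly labelling this result "possible cancellation at the benzodiazepine site"?**

That label would invoke a site these receptors do not have. The classical site requires a γ subunit, and hers contain δ instead. No potentiation from that site can be covering up inhibition, whatever halogen the compound carries.

**2. When would the suspicion be justified?**

It would be justified if the same compound gave a flat curve at a receptor such as α1β2γ2. There, limited evidence suggests that 4′-halogenated compounds can enhance current through the classical site and suppress it elsewhere. She would then run the complete concentration range in 3 µM flumazenil, looking for currents smaller than the GABA-plus-flumazenil control.

**3. How should she finish the present analysis?**

She should divide each current with compound by its GABA-only control, adjust for vehicle drift, and plot the means with confidence intervals. DS2 shows that the assay can detect modulation. Ratios staying near 1 support her conclusion for α4β3δ receptors under these conditions, with no antagonist experiment required.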